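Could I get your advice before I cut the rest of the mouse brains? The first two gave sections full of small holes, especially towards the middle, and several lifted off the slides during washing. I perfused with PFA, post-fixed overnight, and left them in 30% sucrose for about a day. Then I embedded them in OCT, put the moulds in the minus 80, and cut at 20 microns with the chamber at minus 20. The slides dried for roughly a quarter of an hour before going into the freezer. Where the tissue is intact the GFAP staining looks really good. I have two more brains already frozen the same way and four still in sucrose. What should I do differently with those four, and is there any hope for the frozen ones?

The holes sound like ice crystal damage from incomplete sucrose penetration and slow freezing, both of which hit the middle hardest. The lifting is probably from too little drying. For the four in sucrose, I'd do this:

1. Leave them in fresh 30% sucrose in PBS at 4°C until they sink, usually two to three days, then allow another night.
2. Blot off surface sucrose, which makes tissue separate from the block, and sit them in OCT for 15 to 30 minutes.
3. Freeze the moulds in isopentane chilled with dry ice to about minus 50, keeping the liquid below the rim, until the OCT is white throughout. Powdered dry ice is a good alternative. Store wrapped at minus 80.
4. Equilibrate the blocks in the cryostat for 30 to 60 minutes, then cut as before onto charged slides, such as Superfrost Plus.
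5. Dry the slides for one to two hours at room temperature before freezing. Before staining, let them warm in the closed box, dry for another 30 minutes, and wash gently.

Take one brain through first and check a central section under the microscope before freezing the other three.

The frozen pair probably have the same damage, and it can't be reversed, but they may still be usable. Cut a few test sections from your region of interest, since the cortex may have fared better than deep structures. If they're fragile, try 40 micron sections stained free-floating, which also avoids the lifting. If they crumble, you can thaw one in cold 30% sucrose, let it fully equilibrate and refreeze quickly, though this will only help the cutting.

Where holes run through your target region, keep that tissue for antibody optimisation, as they would distort GFAP area and morphology measurements. If these brains belong to one experiment, also check that the two freezing methods won't line up with your treatment groups.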